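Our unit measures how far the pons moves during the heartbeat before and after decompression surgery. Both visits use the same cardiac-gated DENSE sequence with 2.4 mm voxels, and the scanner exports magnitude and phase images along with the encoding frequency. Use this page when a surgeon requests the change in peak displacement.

DENSE encodes displacement directly in the signal phase. Inflation above about 1.8 mm is a concern when optical flow infers movement from cine brightness. That inference is absent here, so process these 2.4 mm scans normally.

1. Unwrap the phase and remove background offsets, because both wraps and offsets distort displacement.
2. Calculate u = Δφ/(2πkₑ), with corrected phase Δφ and encoding frequency kₑ in cycles per millimetre, to obtain millimetres.
3. Average within matching pontine regions so the anatomy is comparable.
4. Report the change in peak alongside scan-rescan variability, which shows whether it exceeds noise.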